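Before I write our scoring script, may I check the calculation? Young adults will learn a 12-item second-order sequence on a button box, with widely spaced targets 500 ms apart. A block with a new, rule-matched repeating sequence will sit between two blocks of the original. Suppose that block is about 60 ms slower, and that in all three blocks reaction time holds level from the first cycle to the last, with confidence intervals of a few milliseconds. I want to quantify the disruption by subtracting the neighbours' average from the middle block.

Go ahead with that subtraction. It becomes misleading when performance recovers during a block, because fast later trials then dilute the initial cost. A return block that starts slowly shrinks the contrast further by raising the baseline. This is worth considering in your kind of task, since anticipatory gaze can start shifting towards a new sequence within two or three cycles, and back again as quickly.

In the data you describe, however, reaction time is level throughout each block and tightly estimated. The start of the middle block is as slow as its end, and the return block is at its settled level from the outset. Averaging therefore hides no recovery. Scoring only the first two cycles would estimate the same cost from fewer trials and add noise.

For each participant, take median correct reaction time in each block. Average the values for the two original-sequence blocks and subtract that from the middle block's value. Report the group mean of this whole-block score, with its confidence interval, as your measure of disruption.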